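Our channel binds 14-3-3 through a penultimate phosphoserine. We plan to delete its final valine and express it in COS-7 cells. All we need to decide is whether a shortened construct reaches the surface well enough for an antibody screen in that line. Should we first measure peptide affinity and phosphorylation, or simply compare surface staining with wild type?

**Best answer:** A single edit with several effects can get the wrong mechanism blamed. A YAP mutation meant to exclude the partner protein TEAD, for example, also weakens association with another, SRF.

Your deletion may well hamper both phosphorylation and 14-3-3 binding. Such a mutant can seem dead in cells while its phosphopeptide binds only 3- to 23-fold more weakly, so anyone wanting its Kd should scale from the parent and assess phosphorylation separately.

But you only need to know how much channel arrives. However the loss divides between those two steps, your decision is the same. Go straight to staining unpermeabilised cells alongside wild-type and untransfected controls, and choose the construct on that result.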